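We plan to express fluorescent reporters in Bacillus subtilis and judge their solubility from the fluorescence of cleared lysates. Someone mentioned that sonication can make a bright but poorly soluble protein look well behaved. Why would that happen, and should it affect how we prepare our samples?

The cause is unsettled. Sonication may fragment aggregates until they no longer pellet, or it may just open more cells, meaning that detergent underestimates solubility. Unmatched samples could also contribute. The observation comes from bench experience in E. coli and varies among labs, so check it in Bacillus. Split cultures between sonication and B-PER detergent alone, spin identically, and compare the share of fluorescence extracted, including a soluble control to verify lysis. Provided that control extracts well, screen provisionally with B-PER and confirm your chosen reporters by size-exclusion chromatography.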